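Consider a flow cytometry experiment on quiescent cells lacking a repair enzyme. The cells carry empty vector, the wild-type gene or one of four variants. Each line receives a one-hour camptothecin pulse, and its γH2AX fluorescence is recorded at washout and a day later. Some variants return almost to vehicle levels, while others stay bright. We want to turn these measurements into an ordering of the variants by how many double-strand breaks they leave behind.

Sorting by fluorescence could put the most damaged variant among the healthiest. The reason follows from how the signal is made.

1. Write the excess fluorescence of genotype g as roughly S(g,t) = m(g,t) × B(g,t), where B is the excess of breaks and m is the signal per break.
2. Ordering by S is guaranteed to order B only if m is similar across genotypes. A line with twice the breaks and a quarter of the marking looks half as damaged.
3. Dividing by the washout signal cancels m only if it stays constant during recovery. Adding 53BP1 imaging gives no independent check, because the markers share a pathway. No general correction factor exists.
4. We therefore need a measurement that does not contain m, on every line and above all the dim ones. DNA migration in a neutral comet provides it.
5. Pilot a dose giving clear, unsaturated tails, starting at 25 µM for one hour. Collect untreated, washout and 24-hour serum-free recovery samples with matched vehicles, and repeat the cytometry at that dose.
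6. Embed, lyse and electrophorese in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, at 0.5 V/cm for one hour. Tally apoptotic-looking comets separately, since death also fragments DNA.
7. Remove background by calculating E(t) = treated mean tail moment − vehicle mean tail moment, in each of at least three independent experiments. Rank by E(24), report E(24)/E(0), and tie indistinguishable lines. Compare variants with empty vector, since inactive protein may block backup repair.
8. Check conflicts by premature chromosome condensation. Persistent tails and fragments in dim cells indicate breaks that the stain misses.

Actual reversals rest on narrow evidence, and impaired signaling remains an untested explanation. The paired measurements show whether fluorescence tracks breaks in your lines, although a negative comet cannot exclude damage below its sensitivity.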